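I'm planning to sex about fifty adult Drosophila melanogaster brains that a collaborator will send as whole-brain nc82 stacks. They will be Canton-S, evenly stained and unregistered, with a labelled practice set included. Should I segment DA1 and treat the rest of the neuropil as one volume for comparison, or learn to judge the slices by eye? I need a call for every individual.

Best answer: Be careful with "the rest of the neuropil". When one figure covers a small part that differs and a large part that doesn't, the difference nearly vanishes. A drug that releases carbon monoxide can work in mice with no measurable rise in the target organ, probably because the organ's own supply swamps the addition.

Your reference volume would swallow the best evidence you have. The male-enlarged regions are about 40% larger in males but form only about 4.5% of the neuropil, so they shift the total by roughly 2%. You would be treating them as background while relying on a weaker cue.

Go by eye. Although it took registration to discover these protocerebral regions, they are obvious in raw stacks once you know them, and informed observers get essentially every good preparation right. Open practice males and females at the same depth. Find the ring around the mushroom body peduncle, then the arch above the central complex, then the lateral junction where they meet and the pars intercerebralis at the dorsal midline. All are bigger in males. Keep some labelled brains back for a blind test, and use DA1 only to support your calls.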